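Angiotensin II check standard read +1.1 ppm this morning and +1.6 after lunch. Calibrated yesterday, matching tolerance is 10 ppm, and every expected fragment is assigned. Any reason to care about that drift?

No, that's fine, so carry on with your samples. A shift of 0.5 ppm over a few hours is ordinary for a high-resolution instrument, and often just reflects small temperature changes. At +1.6 ppm you're using only about a sixth of your matching tolerance, and the complete fragment assignment confirms that nothing is being lost. Two readings don't establish a trend either.

Unless your lab has its own limits, these are sensible working rules:

- Keep your usual calibration schedule while the standard stays within about 3 ppm.
- Recalibrate at the next convenient break if it repeatedly exceeds 3 ppm, or keeps climbing across several checks and you have a long sequence coming up.
- Stop and recalibrate if it passes about 5 ppm or jumps suddenly. If the error comes straight back, check the room temperature and instrument cooling.

Log both values and run the standard again at the end of the batch, so that your samples are bracketed. Use the same ion at roughly the same intensity each time, since a very weak or overloaded signal can shift the reading by itself. There's no need to rerun or correct anything you've acquired today.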